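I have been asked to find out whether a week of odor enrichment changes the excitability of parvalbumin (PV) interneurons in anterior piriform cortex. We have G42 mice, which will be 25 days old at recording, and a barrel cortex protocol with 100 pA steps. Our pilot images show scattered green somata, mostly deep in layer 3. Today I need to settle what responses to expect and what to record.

Ordinarily I would stretch the barrel cortex ranges, but that assumes these scattered cells are the familiar type. Piriform G42 cells appear to be different, adapting neurons. I should expect roughly 450 MΩ, 1 ms spikes and maximum rates near 70 Hz. One 100 pA step would nominally move them 45 mV, so I will use 10 pA. More importantly, they cannot stand for fast-spiking PV cells, so the enrichment experiment needs PV-Cre mice. Since the evidence is thin, I will first compare piriform G42 cells with local PV-Cre cells and with neocortical green cells in the same slices.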